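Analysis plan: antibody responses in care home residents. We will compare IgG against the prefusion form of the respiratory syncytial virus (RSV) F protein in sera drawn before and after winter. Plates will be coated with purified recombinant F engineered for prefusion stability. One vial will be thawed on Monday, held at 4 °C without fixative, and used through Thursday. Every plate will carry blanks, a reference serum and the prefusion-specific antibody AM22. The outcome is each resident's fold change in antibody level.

Native F on RSV particles refolds spontaneously and irreversibly out of its prefusion form. On unfixed strain A2 virions, that form can be scarce after sonication and nearly gone after three days in the refrigerator. Had we been coating with virus, Thursday's plates could have missed the antibodies of interest, and we would have needed a gentle harvest followed by same-day use or prompt, titrated formaldehyde fixation.

Our antigen, however, is a recombinant protein engineered to hold its shape, so that timescale does not apply. We will use it unfixed, within its stated storage conditions, and analyze the data in the ordinary way.

1. Run both sera from each resident on the same plate, in duplicate dilution series.
2. Subtract the blanks, and accept plates whose reference serum and AM22 control meet the usual limits.
3. Interpolate antibody levels from the reference curve within its linear range, and correct for dilution.
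4. Average the logarithms of the after-to-before ratios, then back-transform to report the geometric mean fold change with its 95% confidence interval.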